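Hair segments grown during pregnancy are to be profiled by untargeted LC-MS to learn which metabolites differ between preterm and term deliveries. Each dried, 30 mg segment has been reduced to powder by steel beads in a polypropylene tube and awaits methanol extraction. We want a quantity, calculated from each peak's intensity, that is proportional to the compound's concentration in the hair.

At fixed volumes, a peak's intensity is approximately I = k × s × c × m + B. Here k covers recovery and instrument response, s is the fraction of signal surviving ion suppression, c is concentration, m is extracted mass, and B is background.

Milling abrades even high-quality polypropylene. Solvent placed in that tube dissolves contaminants, raising B and potentially lowering s.

Now consider which terms we can measure. A blank estimates B, and a balance gives m, but neither gives s. Extracting in the milling tube therefore preserves a measurable term at the expense of an unknown one.

It follows that we should sacrifice some mass. Move the powder dry into a clean, tared tube, without beads, scrapings or rinses, weigh it, and only then extract. Remove features below three times a milled, mock-transferred blank. Where B is small, I/m ≈ k × s × c, so the powder loss cancels, provided m is the transferred mass.

This argument does not predict how large the improvement is, and experimental support is sparse. Gauge the contamination avoided by comparing feature counts and total signal in blanks prepared both ways.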